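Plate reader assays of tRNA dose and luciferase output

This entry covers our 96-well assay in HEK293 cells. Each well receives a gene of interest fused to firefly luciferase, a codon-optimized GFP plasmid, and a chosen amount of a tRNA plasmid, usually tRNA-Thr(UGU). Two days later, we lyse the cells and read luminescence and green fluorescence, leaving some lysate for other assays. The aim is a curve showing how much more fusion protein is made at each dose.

The choice of denominator matters most. Divide luminescence by total protein, and handle fluorescence as a result in its own right. Added tRNA-Thr(UGU) can raise optimized GFP in these cells despite its near lack of ACA codons, so luminescence/fluorescence can understate or erase a real increase.

1. Rank tRNAs by their measured abundance in our cells. Scarce ones are the likeliest to limit output, and gene copy number predicts abundance poorly.
2. Count every codon for the relevant amino acid in both constructs. Regard all of them as possibly responsive, since conventional pairing rules do not establish neutrality.
3. Vary one tRNA at a time, filling to constant DNA with empty vector. Co-transfected tRNA genes may compete for expression.
4. Add a dose series with GFP but no fusion, because the fusion could affect GFP. Add unrelated tRNAs in other wells to test specificity.
5. Measure total protein in each lysate with an assay compatible with the lysis buffer. This provides a reference that does not depend on a transfected gene.
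6. Subtract blanks and calculate fold change = (luminescence/protein at the dose) / (luminescence/protein at zero dose). Report this as the fusion's response.
7. Repeat the calculation for fluorescence. GFP is an acceptable normalizer only if this curve is flat. Otherwise, the ratio of the two signals shows only which construct responds more.
8. Average independent transfections, because protein content does not reflect delivery. Measure plasmid uptake if a systematic difference seems possible.
9. Quantify both mRNAs against an endogenous transcript and calculate protein per mRNA, since transcript levels can rise too. Polysome profiles can support an effect on translation.
10. Compare any synonymous variants by how strongly they respond, because recoded versions may still gain.

The evidence for a GFP increase is confined to this tRNA and cell line, and several other tRNAs do not produce one. Run step 4 for every new combination.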